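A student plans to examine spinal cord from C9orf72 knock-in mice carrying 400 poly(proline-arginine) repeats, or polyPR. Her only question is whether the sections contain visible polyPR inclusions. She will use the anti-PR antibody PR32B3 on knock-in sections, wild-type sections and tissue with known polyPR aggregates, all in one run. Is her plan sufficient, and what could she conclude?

Question 1. When does staining mislead in these mice?

It misleads when blank sections are taken to mean no expression. PolyPR can be present without staining, so judging expression calls for an immunoassay on denatured lysate.

Question 2. Does that affect her plan?

It does not. She asks only about inclusions, and PR32B3 recognizes polyPR aggregates.

Question 3. How should she read the slides?

She should confirm that the known aggregates stain, then score inclusions against wild type. With that control working, she should report the inclusions she finds, or that none were detected.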